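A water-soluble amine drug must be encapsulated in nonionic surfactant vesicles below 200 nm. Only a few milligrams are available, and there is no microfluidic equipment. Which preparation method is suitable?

Use thin-film hydration and extrusion, then load the drug with an ammonium sulfate gradient. This concentrates a weak base inside the vesicles, whereas passive loading leaves most of it outside.

- Dry Span 60, cholesterol and a stabiliser such as Solulan C24 (about 50:45:5 molar) from chloroform.
- Hydrate at 10 to 20 mg/mL in 250 mM ammonium sulfate at 60 to 65 °C.
- Extrude 21 times through a 100 nm membrane at the same temperature.
- Cool, then exchange the external solution for HEPES-buffered saline, pH 7.4, on a desalting column.
- Promptly add 1 mg of drug per 10 to 20 mg of vesicle material, and incubate at room temperature for 30 to 60 minutes. Heating can drain the gradient from Span 60 vesicles.
- Remove free drug on a second column, and measure size and entrapment.

Get the size right with blank vesicles first, then test loading with 0.1 to 0.2 mg of drug, since the best conditions depend on the drug and stabiliser. If uptake is low and the drug stays dissolved and stable in alkali, try 0.1 M Tris, pH 9, outside to leave more of the amine uncharged. Warm the loading step only if a small comparison shows it helps.

The gradient only works if the drug has an uncharged form that crosses the bilayer. For a quaternary or very polar amine, hydrate the film in a minimal volume of concentrated drug, include 5 to 10 mol% dicetyl phosphate to attract it, and freeze-thaw five times before extruding. If you have no extruder, probe sonication can size the vesicles, although the distribution will be broader.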